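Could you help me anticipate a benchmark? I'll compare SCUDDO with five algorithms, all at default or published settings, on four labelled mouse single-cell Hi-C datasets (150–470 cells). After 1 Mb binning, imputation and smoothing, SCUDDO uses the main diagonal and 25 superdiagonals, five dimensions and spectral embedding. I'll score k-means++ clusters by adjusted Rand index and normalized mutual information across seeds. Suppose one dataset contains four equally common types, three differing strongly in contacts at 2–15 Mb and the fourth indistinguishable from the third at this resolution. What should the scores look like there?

Each cell's contacts were captured at fixation, so any changes during dissociation or waiting are already included in the stated differences. What matters now is whether those differences survive processing. At 1 Mb, contacts spanning 2–15 Mb lie well within the 25 superdiagonals. Smoothing would have to blur much of that band to erase strong differences, which local smoothing is unlikely to do, and five dimensions are ample for three groups.

Cells of the third and fourth types, however, look alike to the algorithm. They should form one cloud containing half the cells, beside two clean clouds containing a quarter each. Asked for four clusters, k-means++ will probably cut the large cloud along noise or some unrelated variation. Each half will then contain both labels about equally, giving an adjusted Rand index of about 0.67 and normalized mutual information of about 0.75.

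Some seeds might instead split a distinct type and leave the shared cloud intact. This changes the scores only modestly, to about 0.63 and 0.80, so initialization should not alter the overall picture.

SCUDDO should therefore score roughly 0.65 by adjusted Rand index and 0.75–0.80 by normalized mutual information, with little spread across seeds and somewhat lower values if the clouds overlap. Requesting three clusters would give about 0.71 and 0.86, using arithmetic-mean normalization. Any competitor that resolves the three groups from the same 1 Mb information should reach the same plateau, so a near tie would reflect the limit of the data. A confusion table should show two clean types and one mixed pair.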